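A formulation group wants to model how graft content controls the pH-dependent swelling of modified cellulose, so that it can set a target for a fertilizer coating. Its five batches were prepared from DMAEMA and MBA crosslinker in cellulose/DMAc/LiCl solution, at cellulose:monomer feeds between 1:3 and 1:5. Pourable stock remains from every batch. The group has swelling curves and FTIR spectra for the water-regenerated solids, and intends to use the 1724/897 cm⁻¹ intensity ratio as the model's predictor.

Start with what produces each band. Absorbance at 897 cm⁻¹ scales with the amount of cellulose, C. Absorbance at 1724 cm⁻¹ scales with all the PDMAEMA, comprising grafts G, free chains F and crosslinked microgel M. With a proportionality constant k, the ratio is approximately

R = k(G + F + M)/C.

Washing removes most of F. However, M is insoluble and becomes enclosed by regenerating cellulose, leaving

R = k(G + M)/C.

The model needs kG/C, so the predictor is too large by the factor 1 + M/G. This can exceed ten and varies between batches, which means that no single divisor repairs it. Swelling attributed to grafts could really belong to microgel.

M must therefore be removed physically. While the cellulose is dissolved, its grafts stay in solution with it, whereas the microgel consists of particles near 30 µm. Settling speed rises with diameter squared and falls with viscosity, which leads to the procedure.

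1. Check each stock for particles under dark field, and hold back some unseparated material.
2. Lower the viscosity by making 10 mL up to 50 mL with DMAc/LiCl (about 6.6 wt% LiCl), excluding water.
3. Collect M by centrifuging at about 1,450 × g for 10 minutes.
4. Catch stragglers on a 10–16 µm sintered filter, diluting and spinning further if any persist.
5. Regenerate the filtrate in roughly 500 mL of deionized water.
6. Reduce F by soaking for five days, exchanging the water every two. Treat the pellet and unseparated material alike, then vacuum-dry everything to constant mass.
7. Take spectra and weigh the pellet. It should display 1724, 2769 and 2824 cm⁻¹ bands without 897 cm⁻¹, supporting the assumption that C stayed dissolved.

The soluble fraction's R now approximates kG/C, and dividing the unseparated R by it estimates each batch's bias. Remeasure swelling on that same fraction before fitting. Residual fine gel or trapped chains may still count toward G, and a target in mass percent requires finding k from known blends.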